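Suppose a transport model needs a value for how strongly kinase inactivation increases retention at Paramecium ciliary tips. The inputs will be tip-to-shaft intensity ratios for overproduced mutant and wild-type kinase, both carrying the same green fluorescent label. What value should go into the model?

Write each ratio as R = L × T, where L is the untagged ratio and T is the tag's effect. Then R(mutant)/R(wild type) gives the desired fold change multiplied by T(mutant)/T(wild type). Identical tags needn't cancel, as one Tetrahymena kinase mutant shows qualitatively, and replication retains that factor.

Check yours by retagging both with an unrelated monomeric protein, confirming wild-type activity and remeasuring at similar expression. Disagreement identifies neither value as correct, so try staining untagged mutant, with antigen-free controls. Fit a retention term only if the enrichment survives.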